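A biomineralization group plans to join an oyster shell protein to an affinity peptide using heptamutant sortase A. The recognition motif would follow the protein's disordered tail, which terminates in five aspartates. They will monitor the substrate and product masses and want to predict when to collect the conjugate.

Insert a glycine between the aspartates and the motif before choosing a time. The product peak grows only as sortase processes the junction, and neighboring acidic residues can slow that step even in a mobile tail. Separating them from the motif should therefore shorten the wait. At room temperature with plentiful peptide, near-complete joining takes roughly four hours with one glycine, or half an hour with ten glycine and serine residues. Evidence across proteins is sparse, so track the peak area ratio product / (product + substrate + hydrolyzed protein) and collect when it stops climbing.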